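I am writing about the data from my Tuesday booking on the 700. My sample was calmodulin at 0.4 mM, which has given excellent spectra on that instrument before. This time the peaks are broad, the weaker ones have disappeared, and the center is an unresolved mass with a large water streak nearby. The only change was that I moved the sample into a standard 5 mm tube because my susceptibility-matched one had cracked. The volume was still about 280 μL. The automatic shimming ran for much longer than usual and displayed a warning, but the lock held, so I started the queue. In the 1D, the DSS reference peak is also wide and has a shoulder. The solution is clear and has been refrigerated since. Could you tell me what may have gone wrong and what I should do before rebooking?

Your sample was almost certainly too short to shim. A standard 5 mm tube needs 500 to 550 μL, and at 280 μL the ends of the liquid distort the field near the coil. The broad, shouldered DSS peak confirms poor shimming, which the lock can tolerate. Your calmodulin is probably fine, but the data need repeating.

Ideally, transfer it to a new susceptibility-matched tube, avoiding bubbles under the plunger. Alternatively, put 180 μL in a 3 mm tube, or dilute to 550 μL with identical buffer, including calcium and D2O. Dilution gives about 0.2 mM, needing four times the scans for equal sensitivity.

Ask for a short test slot first. Load the standard shims, reshim, and check that DSS is symmetric and under about 2 Hz wide before queuing.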